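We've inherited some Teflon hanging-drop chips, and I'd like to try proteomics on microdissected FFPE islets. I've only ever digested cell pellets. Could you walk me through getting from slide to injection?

You'll cut islets into a small drop of buffer, heat to reverse crosslinks, then digest in the same drop. Unlike with pellets, surface losses dominate, so minimize transfers and skip the protein assay. These are reasonable starting conditions.

- Cut 8 to 10 µm sections onto PEN membrane slides. Dewax in xylene, rehydrate through ethanol, stain lightly with hematoxylin and dry.
- Wash the chips with LC-MS grade acetonitrile and water. Rehearse the heating with real buffer to check that the drops hold.
- Collect 50,000 to 100,000 µm² per sample, roughly five to ten medium islet profiles. Cut inside the boundary to limit acinar contamination, and confirm that the pieces landed.
- Add 13 µL of plain 25 mM TEAB. Leave out the usual detergent, DDM, which makes hanging drops less stable and can lower identifications on Teflon, where there is probably little adsorption to prevent. Invert over water in a closed, humid chamber and heat at 90 °C for 90 minutes, topping up with water if needed.
- Add neutralized TCEP to 5 mM and chloroacetamide to 20 mM for the last 10 minutes, which helps with disulfide-rich insulin.
- Cool, add 20 to 50 ng of trypsin/Lys-C and digest overnight at 37 °C, still humidified.
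- Acidify with formic acid to pH 2 to 3 and load onto a conditioned C18 tip with one well rinse, leaving the membrane behind.
- For Evotips, wash and keep wet until running. For StageTips, wash, elute with 50% acetonitrile containing 0.1% formic acid, dry and redissolve in 5 µL of 0.1% formic acid.
- Inject most or all of it, using a 30 to 60 minute low-input DIA method.

Start with spare tissue, a blank membrane cut and 10 ng of standard digest, so you can separate prep problems from instrument problems. Omitting DDM doesn't help in every lab, so compare matched islet pools with and without 0.02%. Strong insulin, glucagon and chromogranin A with little amylase indicate clean dissection.

If the drops keep drying or falling, use low-bind PCR tubes under a heated lid, with 0.1% DDM in 100 mM TEAB to limit losses to the plastic.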